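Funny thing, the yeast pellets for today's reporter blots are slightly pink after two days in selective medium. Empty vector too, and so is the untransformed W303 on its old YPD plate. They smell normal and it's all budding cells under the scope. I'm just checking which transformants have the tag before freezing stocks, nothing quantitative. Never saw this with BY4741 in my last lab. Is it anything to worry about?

No, that's normal for W303. It carries the ade2-1 mutation, so when adenine runs low, the cells accumulate an intermediate of adenine synthesis that turns into a red pigment in the vacuole. Two-day cultures and old YPD plates are just where you'd expect it. BY4741 has a working ADE2 gene, which is why you never saw it there.

Go ahead with today's blots and freeze the positives as usual in 15 to 20% glycerol at −80 °C. The pigment won't interfere with detecting the tag. If a transformant looks negative or faint, retest it from a log-phase culture before discarding it, because many reporters drop off in stationary phase.

For future cultures, adding adenine to about 100 mg/l in dropout medium, or about 40 mg/l extra in YPD, will largely prevent the colour. That matters most for microscopy or flow cytometry, as the pigment is autofluorescent, so use supplemented log-phase cells for those.

When picking colonies for stocks, choose the typical pink ones. An odd white colony on an otherwise pink plate is often a petite or has picked up another mutation in the adenine pathway.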